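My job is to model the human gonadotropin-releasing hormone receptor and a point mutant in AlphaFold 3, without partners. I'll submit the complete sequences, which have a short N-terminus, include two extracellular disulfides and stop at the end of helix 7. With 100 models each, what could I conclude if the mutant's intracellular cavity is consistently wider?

I'm calling these runs partner-free, so I should ask whether the chain brings a replacement partner with it. An internal substitute can make an unstimulated system appear stimulated. With many receptors the candidate is a disordered C-terminal tail, which AlphaFold 3 can fold back into the effector cavity, probably encouraging opening. That calls for a new prediction from a shortened input.

But it takes a tail to do that, and these chains end with helix 7. There is nothing to insert or trim.

I'll run the complete sequences and compare intracellular distances as usual. A wider mutant ensemble would support the hypothesis that the substitution favors opening, though model counts aren't equilibrium populations.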